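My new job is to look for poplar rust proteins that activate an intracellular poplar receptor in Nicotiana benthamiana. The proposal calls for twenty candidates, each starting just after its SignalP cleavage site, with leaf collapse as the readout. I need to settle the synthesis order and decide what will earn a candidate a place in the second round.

I'll add a full-length partner for every trimmed candidate. Flax rust effectors can lose most or all of their cell death response in flax and tobacco when trimmed, and in flax one can instead fail when left whole. That is untested ground for my poplar system, so I'll count one silent construct as inconclusive. Predictions much longer than 30 residues also get staggered cuts, one at a second predictor's site. I'm ordering forty constructs plus those extras in a single 35S vector, and receptor-dependent collapse from any version earns a second round.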